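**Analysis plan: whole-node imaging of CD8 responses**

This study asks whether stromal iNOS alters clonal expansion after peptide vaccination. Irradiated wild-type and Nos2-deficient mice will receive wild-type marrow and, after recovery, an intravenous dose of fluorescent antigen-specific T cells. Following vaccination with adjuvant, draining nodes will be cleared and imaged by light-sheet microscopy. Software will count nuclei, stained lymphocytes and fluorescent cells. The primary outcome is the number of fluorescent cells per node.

Establish that vaccination increases node cellularity in each chimera type before analyzing the primary outcome. An image counts the cells present, which depends on recruitment as well as division. Irradiated Nos2-deficient hosts may fail to trap circulating lymphocytes despite normal trapping in intact knockouts, and this can invert the apparent genotype effect. Evidence is sparse and comes from infection, so its relevance to vaccination will be checked directly.

**Groups.** Unirradiated mice of both genotypes will accompany the chimeras. Resources permitting, both hosts will also receive deficient marrow, with deficient-into-deficient mice testing whether the phenotype withstands transplantation. Every group will have vaccinated and unvaccinated arms.

**Sampling.** A pilot will identify a harvest day before effector exit. The same anatomical nodes will be imaged whole in every mouse. Blood and spleen will be examined in a later cohort.

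**Measurements.** We will record total nuclei, nonfluorescent bystander lymphocytes, and fluorescent cell number and frequency.

**First analysis.** Each group's swelling ratio will be its vaccinated geometric mean cell count divided by its unvaccinated geometric mean. We will calculate this for total cells and for bystanders. Log counts will be modeled on group, vaccination and their interaction, with the mouse as the unit. Interaction estimates will carry confidence intervals, and wide intervals will be treated as inconclusive.

**Decision.** Fluorescent counts will be interpreted as expansion only where trapping is comparable. Agreement with unirradiated mice will still be examined, because swelling alone does not validate a chimera. An increase shared by deficient hosts and intact knockouts will support suppression by radioresistant cells, including possibly some leukocytes.

**Contingency.** A ratio near one alongside swollen controls will be reported as failed trapping, with the stromal contribution unresolved. Neither frequency nor density will replace the outcome, as neither equalizes priming. Follow-up would use stromal conditional deletion in unirradiated animals.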